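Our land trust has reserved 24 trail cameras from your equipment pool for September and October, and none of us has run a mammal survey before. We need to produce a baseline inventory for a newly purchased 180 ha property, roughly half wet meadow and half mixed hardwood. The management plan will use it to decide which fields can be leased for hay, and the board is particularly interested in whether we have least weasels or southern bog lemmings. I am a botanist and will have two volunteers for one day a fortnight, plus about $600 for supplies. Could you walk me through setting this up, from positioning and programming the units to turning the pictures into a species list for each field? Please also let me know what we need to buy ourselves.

Cameras will inventory your larger mammals, but your two priority species need extra methods. Least weasels often slip past ordinary sets, and bog lemmings can rarely be told from voles in photographs. Neither should be considered absent from a field because the cameras missed it, even if they recorded plenty of mice and shrews. Cameras miss some species badly and others hardly at all, depending on site and setup, so ask your state wildlife agency how many nights sets like yours need where these two are known to live. If nobody knows, or your effort falls short, tell the board that a blank is inconclusive.

I'd put six cameras on woodland trails and edges, 40 cm high, facing north and at least 200 m apart. Spread the other 18 across the meadows, with at least two per candidate hay field. Mount these looking down inside upturned buckets with two opposing 7 cm entrances, staked over vole runways above flood level. Add a ruler, oats and salmon oil in a perforated container. The published Mostela box is a good alternative if weasels matter most.

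Program three photos per trigger, high sensitivity, a 10 to 30 second delay and the correct time. Bucket cameras usually need a reading-glass lens of about +3 and tape to dim the flash, so test one at home. Run all eight weeks, swapping cards, refreshing bait and trimming vegetation fortnightly. Photograph a station label at each visit.

Confirm whether the loan includes cards, batteries and locks. Allow roughly $200 for buckets, lenses and stakes, $150 for batteries, $100 for spare cards and $30 for bait and tubes, keeping the rest toward DNA testing.

Your botany will help with the lemmings. Search sedge patches for runways with neatly clipped stems and bright green droppings, and collect pellets into 95% ethanol for DNA confirmation, getting a quote first. Alternatively, ask a permitted mammalogist to live-trap.

Tag pictures in Timelapse or Wildlife Insights, counting detections 30 minutes apart as separate events, and have an expert check weasels and small rodents. For each field, list species as confirmed, probable or not detected, alongside working camera-nights. Lease the drier, grass-dominated fields first, and hold back sedge-rich ones until they have been checked.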